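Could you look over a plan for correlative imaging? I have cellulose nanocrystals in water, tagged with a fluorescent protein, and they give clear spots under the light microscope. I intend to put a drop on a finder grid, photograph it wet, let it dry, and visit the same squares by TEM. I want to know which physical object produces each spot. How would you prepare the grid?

Immobilize the crystals in gelatin before either image. In water alone they move and clump during drying, so your fluorescence map stops matching the grid, while drying first dims the protein.

Mix 0.002 mg/mL crystals with an equal mass of 2% gelatin. Warm at 45 °C for 15 minutes and cool to room temperature. Apply 5 µL to the grid, wait 2 minutes, and blot. Record fluorescence promptly, then dry for TEM without washing or staining. The 1% gelatin keeps crystals separate, bright and visible in TEM. Confirm that neighboring spots form matching patterns.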